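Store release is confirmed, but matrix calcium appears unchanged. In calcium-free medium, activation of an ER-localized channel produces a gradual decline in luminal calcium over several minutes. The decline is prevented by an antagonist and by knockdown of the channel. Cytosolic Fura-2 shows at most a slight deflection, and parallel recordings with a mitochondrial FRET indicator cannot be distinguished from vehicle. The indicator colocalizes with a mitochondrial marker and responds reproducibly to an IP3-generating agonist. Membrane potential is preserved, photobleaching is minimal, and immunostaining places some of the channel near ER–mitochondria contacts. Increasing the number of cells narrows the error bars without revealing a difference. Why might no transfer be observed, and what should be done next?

I would first suspect a matrix rise too small for your indicator. A slow leak competes with SERCA reuptake, consistent with the nearly flat Fura-2 trace, and may barely lift matrix calcium above its resting level of roughly 0.1 µM. A FRET sensor such as 4mtD3cpv (Kd about 0.6 µM) can miss that while still reporting a large IP3 response.

Alternatively, release may be too slow to drive uptake, since MICU1 and MICU2 keep the uniporter largely closed until local calcium approaches the micromolar range, which IP3 receptors achieve in brief bursts. Most active channels could also lie outside the contacts, or efflux could balance modest uptake.

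I would stop adding cells and proceed in this order:

1. Repeat with a more sensitive matrix indicator, such as mito-R-GECO1. Record from baseline through the first several minutes of activation, without preincubating, as an early rise may reverse with prolonged release. Finish with 1 µM ionomycin and compare each cell's ΔF/F₀ with time-matched vehicle. Check matrix pH in parallel, because alkalinization also brightens this sensor.
2. If still flat, compare with another slow leak. Titrate thapsigargin or CPA to match the rate of ER decline. If matrix calcium also stays flat, kinetics is a plausible explanation. If it rises, consider channel location or recapture by SERCA, which these drugs block.
3. Accelerate release. Apply a saturating activator concentration by rapid perfusion, or increase channel expression, and plot the matrix response against ER release rate alongside an IP3 agonist titration. A shared curve argues for kinetics, while less uptake at matched rates suggests poorer coupling.
4. Reduce efflux by NCLX knockdown or about 10 µM CGP-37157. The drug has other calcium-handling targets, so confirm that any rise requires MCU.
5. Test the contacts if ambiguity remains. An outer-membrane calcium sensor reports what the mitochondria actually encounter, and a synthetic ER–mitochondria linker tests whether more contact restores transfer.

Keep the time in calcium-free medium short and constant, because stores run down on their own. It is also worth one run in normal calcium, where depletion may feed mitochondria indirectly through store-operated entry.

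If the result stays negative with the more sensitive indicator, report that the channel releases ER calcium without a detectable matrix rise under these conditions. Your controls would then make that a credible finding.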